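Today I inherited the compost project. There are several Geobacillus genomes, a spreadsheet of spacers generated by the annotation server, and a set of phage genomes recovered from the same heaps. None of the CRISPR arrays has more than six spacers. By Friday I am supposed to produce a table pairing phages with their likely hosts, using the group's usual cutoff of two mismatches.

That cutoff assumes each entry is all spacer. With so few repeats to compare, the server could have stopped the repeat early and left its tail on every entry. Even five stray bases would cost nearly four mismatches, and I would lose real pairings.

So I'll start by comparing distinct spacers within each repeat family, oriented alike and anchored at either end in turn. If several terminal positions barely vary, I'll restore that stretch to the repeat, stopping where diversity resumes. One conserved position won't justify a cut. The phage search comes afterward.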